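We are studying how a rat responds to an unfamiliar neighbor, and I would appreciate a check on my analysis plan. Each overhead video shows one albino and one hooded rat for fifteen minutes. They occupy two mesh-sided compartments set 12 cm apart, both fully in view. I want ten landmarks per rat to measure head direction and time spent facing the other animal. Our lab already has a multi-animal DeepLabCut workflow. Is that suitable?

Use your existing multi-animal workflow. Its tendency to lose keypoints and exchange identities shows up when animals touch or overlap, making it hard to decide which point belongs to which body. For distinguishable animals in those conditions, a single-animal project with separately named parts for each individual can recover more. Your compartments are 12 cm apart, so the rats never overlap in an overhead view, and there is little to gain by switching.

1. Configure two individuals with the same ten landmarks.
2. Label both rats across several sessions, covering rearing, grooming, turning and sniffing at the mesh.
3. Train the network, analyze the videos and assemble the tracks as you normally do.
4. Confirm that each track stays in its own compartment.
5. Compare predictions with hand-labeled frames kept out of training, counting missing points as failures. Look closely at the nose and ears.

Then take head direction as the vector from the midpoint of the ears to the nose. Count a rat as facing its neighbor when that vector falls within a preselected angle of the direction to the other rat.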